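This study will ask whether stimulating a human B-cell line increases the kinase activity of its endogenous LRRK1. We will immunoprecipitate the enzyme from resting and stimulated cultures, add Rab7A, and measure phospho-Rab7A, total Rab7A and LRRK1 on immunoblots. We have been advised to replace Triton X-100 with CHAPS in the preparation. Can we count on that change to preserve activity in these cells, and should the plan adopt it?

The plan should adopt CHAPS, although it does not guarantee full activity. For GFP-LRRK1 from HEK293 cells, 0.3% CHAPS gives more activity than 1% Triton from a similar amount of captured protein, moving it closer to recombinant enzyme without necessarily reaching it. The same advantage has not been established for endogenous, stimulated or B-cell LRRK1. However, both endogenous and stimulated LRRK1 are active after CHAPS lysis, and the substitution is inexpensive. Staying with Triton would risk a loss that the LRRK1 band would not reveal.

First, we will harvest matched resting and stimulated cultures into cold buffer containing 0.3% (w/v) CHAPS. Phosphatase inhibitors will protect the phosphorylation on which LRRK1 activity depends. No solution used afterwards will contain Triton.

Second, we will incubate equal amounts of cleared lysate with bead-bound LRRK1 antibody, running nonspecific IgG in parallel.

Third, the beads will receive two washes containing 500 mM NaCl and one containing 150 mM NaCl, all in 25 mM HEPES pH 7.5 with 10 µM GTPγS, and then a single kinase buffer wash.

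Fourth, reactions will proceed for 30 minutes at 30 °C in the presence of 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate. Recombinant LRRK1 will provide a benchmark, and kinase-inactive LRRK1 will define assay background.

Fifth, we will quantify Ser72 phosphorylation, total substrate and captured kinase under conditions where product formation and band intensity are linear. After background subtraction, each sample's score will be (phospho-Rab7A / total Rab7A) / LRRK1 signal.

Finally, we will divide each stimulated score by its paired resting score and estimate the fold change across independent cultures. If its confidence interval lies above one, we will conclude that stimulation increases recoverable LRRK1 activity. Otherwise, we will report that no increase was detected.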